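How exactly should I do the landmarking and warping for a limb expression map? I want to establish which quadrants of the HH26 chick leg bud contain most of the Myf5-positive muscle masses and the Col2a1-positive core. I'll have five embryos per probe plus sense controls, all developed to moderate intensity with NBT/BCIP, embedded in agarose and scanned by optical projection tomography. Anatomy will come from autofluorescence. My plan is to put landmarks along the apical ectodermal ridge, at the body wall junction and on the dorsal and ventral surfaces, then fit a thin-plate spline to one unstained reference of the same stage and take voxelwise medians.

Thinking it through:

What could make the stained buds map differently from the unstained reference? NBT/BCIP absorbs light, so it can dim the autofluorescence that supplies the anatomy. Would that move my landmarks? I doubt it. Staining is moderate, muscle and cartilage lie beneath the surface, and the landmarks sit on the outline. What about shrinkage during hybridisation? The fit should absorb most of it, and a quadrant is a coarse target.

Can surface points place internal tissue well enough? The spline only interpolates the interior, so I wouldn't trust fine boundaries. But these domains are large, and a median of five should preserve them. Could the probe miss the core? That is possible in a bud this thick, and sense controls wouldn't show it. Cutting through one scanned Col2a1 bud would.

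So how would I place the points? I'd use legs from the same side, or mirror them. I'd mark the anterior and posterior ends of the ridge and five equally spaced points between. I'd add four at the body wall: anterior, posterior, dorsal and ventral. Then I'd put three on each of the dorsal and ventral midlines, at a quarter, half and three quarters of bud length. That makes seventeen.

What follows? I'd align by rotation, translation and scaling, fit the spline on the anatomy, and apply that transform to the signal channel. I'd subtract the sense background, normalise each embryo's intensity and take the medians. I'd define the dorsoventral and anteroposterior dividing planes once on the reference, then report each quadrant's share of positive volume for every embryo too. I expect Myf5 in dorsal and ventral masses, with Col2a1 central and probably straddling the planes.

I'm fairly confident the plan will answer your question. Go ahead, with that one cut bud to confirm penetration.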